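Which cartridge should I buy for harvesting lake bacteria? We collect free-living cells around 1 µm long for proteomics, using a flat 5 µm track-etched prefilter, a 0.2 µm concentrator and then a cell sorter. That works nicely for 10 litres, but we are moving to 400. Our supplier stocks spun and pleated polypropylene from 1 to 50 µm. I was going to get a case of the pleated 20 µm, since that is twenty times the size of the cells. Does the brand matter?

Reconsider the rating before the brand. I would start at 35 µm and let measured recovery decide.

The number on a cartridge tells you which large particles it holds back. It gives no assurance that small ones emerge. Bacteria cross your present membrane through short, distinct holes, whereas in polypropylene media they wind through a mat of fibres and can be caught anywhere inside. At 20 µm, losing something like four cells in ten is quite possible. Folding the mat into pleats does little to prevent this, but a 35 µm pleated element can perform about as well as your membrane.

Here is how to choose.

1. Buy a few 35 µm pleated polypropylene cartridges, plus any other candidates.
2. Dilute a culture of similarly sized bacteria in cell-free lake water. Record the volume and keep a sample.
3. Pump it through everything, including the concentrator, at the speed you will really use. Replicate each candidate and your 5 µm membrane.
4. Measure the harvest volume, and count the starting and harvested samples by flow cytometry.
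5. Work out recovery as (harvest concentration × harvest volume) / (starting concentration × starting volume).
6. Divide each cartridge's recovery by the membrane's, so that concentrator losses are not blamed on the cartridge. Accept a value near one. If it is plainly lower, move up a rating and retest.
7. Confirm your choice with 400 litres of real lake water, because a dirty filter may retain cells differently. Only then order the case.

More algae and other large plankton will get through, so rely on your sorter for purity. Anyone who needs a sharp size cut without sorting will not get it this way.

The 35 µm suggestion rests on limited experience with one marine cyanobacterium and is no universal threshold. It does not establish what happens with woven screens, bigger cells or bacteria attached to particles.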